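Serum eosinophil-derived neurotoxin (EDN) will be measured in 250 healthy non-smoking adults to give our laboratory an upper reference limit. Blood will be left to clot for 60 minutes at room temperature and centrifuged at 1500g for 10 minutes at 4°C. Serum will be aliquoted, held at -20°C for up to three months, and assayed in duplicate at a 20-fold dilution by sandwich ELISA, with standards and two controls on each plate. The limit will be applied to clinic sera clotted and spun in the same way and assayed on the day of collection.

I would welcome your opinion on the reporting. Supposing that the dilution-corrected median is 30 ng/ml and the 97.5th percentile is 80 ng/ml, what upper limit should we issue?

I picture myself as an EDN molecule, most likely sitting in an eosinophil granule when the blood is drawn. During the hour of clotting, my cell releases some of its contents, and I may join the EDN already circulating. A longer or warmer wait would release more, so serum partly reflects handling. That could shift a limit substantially if patients' tubes were treated differently, but they get the same hour and the same spin. Once the serum is removed from the cells, release ends in both groups.

My paths then diverge: in a reference sample I spend up to three months at -20°C, whereas in a clinic sample I am measured that day. If I lost my epitopes in the freezer, the limit would be too low and healthy patients would be flagged. A loss of roughly 10 to 20% would begin to matter. However, I am a small, compact ribonuclease held together by four disulfide bonds, surrounded by protective serum proteins and protease inhibitors, and thawed only once. I need only remain recognisable to antibodies, and a loss that large is unlikely. After dilution I reach the plate at about 1.5 ng/ml in a median sample and 4 ng/ml at the upper percentile, in essentially the same state as fresh EDN.

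I would issue 80 ng/ml as the upper reference limit, described as the 97.5th percentile of 250 healthy non-smoking adults, for this ELISA and serum clotted for 60 minutes at room temperature. It needs no storage adjustment or further dilution correction.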